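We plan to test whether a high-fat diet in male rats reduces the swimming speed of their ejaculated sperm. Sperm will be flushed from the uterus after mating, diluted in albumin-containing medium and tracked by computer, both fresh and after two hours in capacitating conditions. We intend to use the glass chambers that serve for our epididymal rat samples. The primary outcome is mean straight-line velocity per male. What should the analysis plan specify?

Surface validation will precede the diet comparison. In mice, most fresh ejaculated sperm from the uterus attach to glass by their heads despite albumin, although few epididymal sperm do. Rat sperm may or may not behave alike, so our success with epididymal samples cannot validate these chambers. The mouse effect might come from accessory gland secretions or from carried-over uterine fluid, but the steps below would be the same in either case.

Tethered cells make almost no progress. If half remain attached and are counted, mean straight-line velocity roughly halves, and excluding them describes only the cells that stayed free. A dietary difference in attachment could then be misread as a difference in swimming.

1. We will coat slides and coverslips with 0.5% (w/v) agarose in purified water, dry them overnight and assemble chambers matching our usual depth.

2. We will split a fresh ejaculated sample, in the study medium, between the usual chamber and the coated one. This will show whether rat sperm stick and how far agarose helps.

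3. On each surface we will score about 200 motile cells, counting those with a fixed head and a beating tail, whether attached continuously or intermittently. We will also confirm that tails beat as vigorously on agarose as on glass.

4. We will accept a surface only if few fresh cells attach. If neither qualifies, data collection will wait until another surface passes. Incubation will not substitute for this check, since mouse sperm still commonly attach strongly after two hours.

5. Both diets and both time points will share one surface and one depth. Each male's attached fraction will be reported beside his velocity.

We will begin with coated chambers and, provided they pass, use them for the whole diet comparison.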